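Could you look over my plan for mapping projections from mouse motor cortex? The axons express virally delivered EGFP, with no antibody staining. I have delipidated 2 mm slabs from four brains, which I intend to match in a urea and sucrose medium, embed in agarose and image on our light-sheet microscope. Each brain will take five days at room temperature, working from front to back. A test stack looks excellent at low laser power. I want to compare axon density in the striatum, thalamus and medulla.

Your medulla will be imaged days after your striatum, so anatomical position is tied to time on the microscope. GFP bleaches under illumination and also fades while waiting at room temperature, which low laser power cannot prevent. Thin axons in late tiles may fall below threshold and make a projection look sparse.

Protect the signal with 1% (w/w) EDTP, sold as Quadrol, in the matching solution, gel and bath. It is a different compound from EDTA.

1. Mix, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water. To keep your own medium, trial 1 g EDTP per 99 g. Measure the final refractive index and pH.
2. Incubate the slabs in darkness at 25 °C until transparent, changing the solution daily. A day is a reasonable but untested starting point at this thickness.
3. Embed in 2% agarose made in the same solution, and set it at 4 °C.
4. Keep 1% EDTP in the chamber for all five days, or it will wash out of the tissue.

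Before committing the brains, put neighboring spare slices through your planned schedule with and without EDTP. Include a pH-matched control, since EDTP is alkaline and GFP responds to pH. Take the baseline after equilibration, and calculate retention as final divided by initial intensity, both background-subtracted. Image some regions only at the start and end to separate storage fading from bleaching. Check tissue dimensions too, and resist raising the dose, which can alter them more.

Expect a somewhat brighter signal that lasts longer. Protection is partial, and the evidence over several days is mostly qualitative, so keep exposure low. Finish each brain by reimaging its first tile. If axons have vanished there, a low density in the medulla cannot be taken at face value.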